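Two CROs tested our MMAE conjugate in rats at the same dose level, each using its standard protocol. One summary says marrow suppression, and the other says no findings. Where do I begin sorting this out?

Start with the sampling days in the two protocols. After a single dose of an MMAE conjugate, reticulocytes typically bottom out around days 3 to 5 and neutrophils within about a week. Both can recover by day 14, so a late bleed or necropsy can miss the whole event.

Request individual animal data and plot absolute counts against days since dosing, relative to each study's controls. High reticulocytes or increased splenic hematopoiesis in the negative study would suggest rebound from a missed nadir.

If timing doesn't explain it, check these in order:

- The endpoints or reporting may differ. "No findings" can mean nothing was judged adverse, or that marrow was never examined, so compare the numbers and tissue lists.
- The dosing may differ. Check the number of doses, route, and whether mg/kg was calculated on the same basis. A hydrophilic linker that neutrophil proteases can cleave may look clean after one dose yet deplete marrow after several weekly doses.
- The delivered material may differ. Compare lot, drug loading, aggregation, free MMAE, dose solution analysis and any exposure data.
- The animals or samples may differ. Check strain, sex, age and the delay before blood analysis.

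If both collected marrow at comparable times, have one pathologist read both sets blind. Should the conflict survive that, run one lot against vehicle in five rats per group per necropsy, with counts on days 4, 8 and 15 and marrow on days 4 and 15. If the suppression followed repeated doses, match that schedule and its sampling days instead. Meanwhile, treat the suppression as real, since it is expected with MMAE.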